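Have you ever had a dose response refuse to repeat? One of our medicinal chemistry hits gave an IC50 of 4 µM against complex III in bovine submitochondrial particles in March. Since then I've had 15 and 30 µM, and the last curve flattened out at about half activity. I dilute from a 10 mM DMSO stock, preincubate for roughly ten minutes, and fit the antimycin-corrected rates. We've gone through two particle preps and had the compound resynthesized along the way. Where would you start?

I'd start with solubility. Drifting potency and a plateau at half activity suggest that less compound is in solution than you think. Spin your top concentration in assay buffer without particles, and measure the supernatant by HPLC. If it's low, make fresh stock in dry DMSO, dilute serially in DMSO, and add directly to the assay at a constant 1%.

If it's dissolved, I'd consider these in order:

- The batches may differ. Run LC-MS and NMR on both, since the new one could be a less soluble form, or March's activity could have come from an impurity.
- The particle preps may differ. Membranes soak up lipophilic inhibitors, so match protein, BSA, detergent and quinol to March, and see whether halving the protein shifts the curve.
- Binding may be slow, making "roughly ten minutes" matter. Compare timed 2, 10 and 30 minute preincubations.
- If the hit is redox-active, it may raise the antimycin-insensitive rate, which looks like inhibition after subtraction. Plot total and insensitive rates beside their difference at each dose. If the background climbs while the total holds, test without particles and check inhibition by oxygen consumption.

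The quickest way to separate these is to run old and new compound against both preps on one day, with a myxothiazol titration as the reference. Include the March DMSO stock if any survives. If myxothiazol shifts too, suspect the particles or assay.

Don't quote an IC50 from the flattened curve. If only the original material works, repurify it and test the fractions before the chemists make more analogs.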